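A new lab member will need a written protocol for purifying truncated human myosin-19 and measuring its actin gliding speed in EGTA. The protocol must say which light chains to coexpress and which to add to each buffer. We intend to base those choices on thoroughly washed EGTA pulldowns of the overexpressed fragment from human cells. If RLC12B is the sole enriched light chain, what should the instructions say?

The usual approach is to add back whatever was enriched, but that confuses recovery on beads with need during movement. Here it yields a slow motor: myosin-19 requires added calmodulin for full speed in EGTA, although the EGTA pulldown does not enrich it.

How can both be true? To be recovered specifically, a chain must occupy the motor and then stay on through every wash. The likely explanation is that loosely held calmodulin fails the second requirement, while RLC12B remains on the middle IQ motif. It is also possible that the overexpressed motor starts with little calmodulin. We need not choose, because neither explanation justifies omitting it.

Each instruction can now be derived.

1. Since one buffer can hide a partner, identify candidates in both 1 mM EGTA and 1 mM calcium, each against an IQ-free construct, and combine the lists. Calcium adds calmodulin without losing RLC12B.

2. Since both are partners, coexpress them with the heavy chain in insect cells, and include calmodulin during purification.

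3. Since even that preparation leaves most filaments failing to glide without a supplement, add 4 µM calmodulin to the assay. This is the instruction to underline, as it makes movement uniform and about three times as fast.

4. Since RLC12B alone evens out movement while hardly accelerating it, have the newcomer measure speed. Smoothness cannot certify the preparation.

5. Since 1 µM RLC12B takes almost a third off the calmodulin-supported speed in EGTA, do not add both chains as insurance.

6. Since calcium slows this motor, confine it to the pulldown, however much it improves recovery there.

The assay page should therefore read: "Use EGTA buffer, add calmodulin to 4 µM, and add no RLC12B beyond what comes with the purified motor."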